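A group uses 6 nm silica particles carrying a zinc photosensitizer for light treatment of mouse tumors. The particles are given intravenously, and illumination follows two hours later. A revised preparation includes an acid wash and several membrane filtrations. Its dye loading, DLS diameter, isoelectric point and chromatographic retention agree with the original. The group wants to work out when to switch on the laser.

The usual choice is to keep two hours, but matching bench results do not establish matching clearance. Scattering scales with diameter to the sixth power, so one 8 nm particle counts as much as 64 particles of 4 nm. Washing away small particles therefore barely moves DLS, although it removes those the kidneys filter fastest.

Taylor dispersion avoids this weighting. In a capillary of radius r, flow at mean speed u spreads a plug with dispersion coefficient K = r²u²/(48D). At mean elution time t, the temporal variance is σ² = 2Kt/u². Substitution gives the diffusion coefficient D = r²t/(24σ²). Diameter is then kT/(3πηD), for thermal energy kT and viscosity η. Run both preparations, detecting zinc by ICP-MS.

Size only suggests how clearance might change, so timing must come from animals. At the treatment dose, assay photosensitizer in blood, tumor and skin at 1, 2, 4 and 24 hours and 7 days, with at least three mice per preparation and time. Illuminate when blood and skin levels have dropped and the tumor remains loaded.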